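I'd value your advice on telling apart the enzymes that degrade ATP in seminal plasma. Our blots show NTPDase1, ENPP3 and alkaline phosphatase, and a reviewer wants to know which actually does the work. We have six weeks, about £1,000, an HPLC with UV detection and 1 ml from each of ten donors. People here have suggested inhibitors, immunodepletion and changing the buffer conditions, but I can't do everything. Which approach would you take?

I'd use a small inhibitor panel with HPLC product profiles. Immunodepleting three enzymes would stretch your budget, and they may come down together on prostasomes, while buffer changes alter the contributions you want to measure.

1. Spend two weeks optimizing on a pool of 100 µl per donor. Use 100 µM ATP at 37°C in HEPES saline, pH 7.4, with calcium and magnesium. Try 100- to 10,000-fold dilutions, aiming for under 20% ATP loss. Quench with cold perchloric acid, neutralize and read at 260 nm.
2. Compare vehicle, 10 to 30 µM POM-1 for NTPDase1, 1 mM levamisole for alkaline phosphatase, and both together. POM-1 isn't fully selective, so cross-check with 10 mM azide, which partly inhibits NTPDase1. Placental-type phosphatase needs 5 to 10 mM L-phenylalanine instead of levamisole.
3. Include 10 mM L-tartrate, because abundant prostatic acid phosphatase can remove AMP and distort the profile.
4. Run the informative conditions on all ten donors in duplicate, with time-zero and boiled controls.

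Both NTPDase1 and ENPP3 yield AMP, so AMP alone won't distinguish them. Pyrophosphate formation would support an ENPP, though not ENPP3 specifically.

Calcium dependence won't reliably identify the enzyme either, since chelating calcium with magnesium present can speed ATP breakdown while blocking ADP breakdown in a mixture. This varies between preparations and may not hold in seminal plasma, so if you try it, check ATP and ADP as separate substrates.

Keep about £400 and the last fortnight for depleting the leading candidate if the results are ambiguous. Use detergent-solubilized pool with an IgG control, and blot for all three enzymes afterwards.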